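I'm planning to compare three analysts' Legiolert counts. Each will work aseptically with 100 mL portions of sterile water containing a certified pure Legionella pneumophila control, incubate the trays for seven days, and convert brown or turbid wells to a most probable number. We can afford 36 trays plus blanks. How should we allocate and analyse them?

You are inferring identity from a single sign, which overcounts whenever an unexamined population shares it. A mouse gene-deletion tool aimed at brown fat, for instance, also acts in a few easily overlooked brain cells. In plumbing, other bacteria can keep saturating one port's Legiolert trays while the tank gives true positives, which is why random positive wells from every field tray need confirming.

That error requires a second organism, and a pure control in sterile water supplies none. Read your wells directly. Run three sessions, with four trays and a blank per analyst, sharing one well-mixed suspension each session. Aim for the middle of the counting range, randomise incubator positions, and compare log counts with session as a blocking factor.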